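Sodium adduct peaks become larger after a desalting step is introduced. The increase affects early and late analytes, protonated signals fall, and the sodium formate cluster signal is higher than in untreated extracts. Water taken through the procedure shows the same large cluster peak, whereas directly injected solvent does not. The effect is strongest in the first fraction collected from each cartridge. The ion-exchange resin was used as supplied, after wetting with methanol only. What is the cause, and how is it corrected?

The resin is almost certainly releasing sodium, either because it was supplied in the sodium form or from manufacturing residues. Methanol removes neither. The water blank implicates the procedure, and the strong first fraction points to the cartridge.

- Check the counterion. For a cation exchanger, wash with about ten bed volumes of 1 M ammonium formate, or dilute HCl for the hydrogen form if compatible.
- Rinse with at least ten volumes of LC-MS water, equilibrate in loading solvent and discard all washes.
- Repeat the water blank, collecting into polypropylene, and proceed once the clusters approach solvent levels.

If sodium persists, buy prewashed hydrogen or ammonium form resin, or dilute instead of desalting. Check recovery with standards, because cation exchangers also retain amines and amino acids, then reprepare affected samples.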